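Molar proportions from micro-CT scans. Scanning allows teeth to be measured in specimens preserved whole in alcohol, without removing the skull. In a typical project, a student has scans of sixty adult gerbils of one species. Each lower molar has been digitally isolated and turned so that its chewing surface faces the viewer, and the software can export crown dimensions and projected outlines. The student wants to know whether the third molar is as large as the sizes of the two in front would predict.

Most people would first export outline area, which seems the most complete measure, and compare it with the inhibitory cascade prediction, M3 = 2M2 − M1. However precise the scan, that verdict applies only to area. A long, narrow third molar behind a wide second molar can fall short in area while exceeding its predicted length. The model was framed in area, but length may be less genetically entangled with body size, and neither has been shown to be preferable.

Therefore, export maximum mesiodistal length and buccolingual width as well, repeating the orientation and measurement to estimate error. Multiply length by width for area, and keep the outlines as an addition for irregular crowns. Whether outlines remove the disagreement is untested.

Next, compare sexes and localities before pooling. Provided that third molars are always present, a ratio whose coefficient of variation exceeds about 15% is a rough sign of a mixed sample.

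Carry out three analyses on length, and repeat them on area for the very same animals. First, find each individual's D = (M3 − 2M2 + M1)/M1 and a 95% bootstrap or Bayesian interval for the mean. Values above zero indicate an unexpectedly large tooth. Second, fit a reduced major axis regression of M3/M1 on M2/M1, and compare it with slope 2 and intercept −1. Third, since closeness to the line does not show variation along it, test the following with allowance for measurement error:

- Var(M3) = 4Var(M2) + Var(M1) − 4Cov(M1,M2)
- Cov(M1,M3) = 2Cov(M1,M2) − Var(M1)
- Cov(M2,M3) = 2Var(M2) − Cov(M1,M2)

These tests require at least 40–50 intact rows. Rows assembled from different animals distort variance.

Finally, state the direction for each measure. Merge the statements only when both intervals exclude zero on the same side. Otherwise, inspect width ratios before invoking development. Reversal has been described in only one species, and this comparison reveals whether the gerbils share it.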